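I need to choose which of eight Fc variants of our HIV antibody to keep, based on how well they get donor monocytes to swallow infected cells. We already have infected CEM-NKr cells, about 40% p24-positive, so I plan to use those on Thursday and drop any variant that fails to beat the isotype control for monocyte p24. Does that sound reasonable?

Thursday's screen could make you discard all eight, including active variants. Monocytes may fail to engulf CEM-NKr cells however well they are coated, probably because the line is too big.

Wait until you have infected primary CD4+ T cells, which are smaller. Having 10–40% of viable cells p24-positive is plenty. Score each variant by subtracting the isotype control's percentage of p24-positive monocytes from its own.

Experience varies between labs, so test your parent antibody on both targets before letting a negative from the line eliminate anything.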